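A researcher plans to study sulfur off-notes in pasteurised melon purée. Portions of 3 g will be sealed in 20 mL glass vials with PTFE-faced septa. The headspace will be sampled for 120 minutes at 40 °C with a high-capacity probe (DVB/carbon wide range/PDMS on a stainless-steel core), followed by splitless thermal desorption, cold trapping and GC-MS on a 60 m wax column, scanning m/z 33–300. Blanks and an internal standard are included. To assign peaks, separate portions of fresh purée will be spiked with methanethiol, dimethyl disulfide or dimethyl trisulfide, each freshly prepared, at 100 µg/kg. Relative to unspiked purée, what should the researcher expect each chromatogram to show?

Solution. Each vial receives 300 ng of added compound. For methanethiol this is about 6 nmol, sealed beneath roughly 17 mL of air, so oxygen is in vast excess. Whether each spike enlarges only its own peak depends on what survives the journey to the detector.

Physical loss comes first. Methanethiol boils near 6 °C, so some may escape during spiking or pass through the cold trap. However, the vial is sealed and the carbon phase retains small volatiles, so this should mainly reduce its response. Detection is no obstacle either: ions at m/z 47 and 48, 94 and 126 all fall within the scan, and the wax column separates the three compounds easily.

Chemical conversion matters more. The thiol spends two hours warm in air, concentrates on a carbon sorbent with a steel core, and is then heated for desorption. Carbon and metal surfaces promote its oxidation to dimethyl disulfide, with trisulfide as a lesser product. Complete conversion would yield nearly 300 ng of disulfide, which the probe captures better than the thiol, so even partial conversion would be conspicuous. Fresh standards cannot prevent this, and neither blanks nor an unreactive internal standard would reveal it.

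The other two spikes could also react. Thiols in fresh melon can exchange with either, and heat can redistribute the trisulfide into disulfide and higher sulfides. The disulfide is comparatively stable, and both should survive well enough to identify.

The disulfide spike should therefore give mainly a larger disulfide peak. The trisulfide spike should give a larger trisulfide peak, probably with some extra disulfide. The methanethiol spike should give a marked rise in disulfide, probably some trisulfide, and a weak or even absent thiol peak, but some laboratories see this pattern with such probes and others do not. Some conversion is very likely, although its extent is uncertain. Peaks should be assigned by their spectra as well as their growth, and the sulfides in unspiked purée carry a real risk of being partly methanethiol transformed during analysis.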